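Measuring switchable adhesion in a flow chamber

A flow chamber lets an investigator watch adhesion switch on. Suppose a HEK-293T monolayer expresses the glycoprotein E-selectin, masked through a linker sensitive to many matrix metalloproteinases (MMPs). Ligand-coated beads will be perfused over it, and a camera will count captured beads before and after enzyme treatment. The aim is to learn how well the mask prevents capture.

The first count is not necessarily an uncut baseline, because the monolayer's own MMPs can expose nearly all the activity beforehand. Since laboratories report differing results, run undigested channels beside unmasked selectin and a length-matched 3C protease linker control. If capture is low until digestion, keep the setup. If both masked forms capture beads, improve the mask. If only the MMP form does, culture and image with titrated marimastat, rinsing out this inhibitor before enzyme treatment. Where capture remains excessive, grow the monolayer from cells deleted for MMP-2, -11, -15, -16 and -17.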